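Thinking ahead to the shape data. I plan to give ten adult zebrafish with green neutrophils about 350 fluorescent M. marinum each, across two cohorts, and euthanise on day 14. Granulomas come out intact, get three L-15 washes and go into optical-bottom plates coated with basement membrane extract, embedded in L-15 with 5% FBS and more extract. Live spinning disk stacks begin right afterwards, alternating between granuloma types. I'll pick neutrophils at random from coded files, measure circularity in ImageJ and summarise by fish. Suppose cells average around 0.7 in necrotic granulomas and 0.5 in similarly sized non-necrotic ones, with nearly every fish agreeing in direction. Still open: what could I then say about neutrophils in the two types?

A neutrophil inside one of these granulomas first experiences the loss of nearby circulation, then some tugging during dissection, three washes and a wait while the matrix sets. It can change shape within a minute or so, so its outline at imaging reflects its current surroundings. Because the granuloma stays intact, however, those surroundings are largely the same macrophages, bacteria and, where present, necrotic debris. L-15 maintains pH in air, and room temperature is tolerable for zebrafish cells. Any rounding from cool matrix should ease as the plate warms.

Handling could still create a difference if necrotic granulomas were more easily damaged or waited longer. To produce a circularity gap of 0.2, it would need to do something like convert half the cells from 0.5 to 0.9, selectively in one type and in nearly every fish. That is unlikely with intact, similarly sized granulomas given the same preparation. Alternating acquisition balances time on the plate, and immediate imaging leaves little opportunity for adaptation to culture. A shared shift in absolute circularity is more plausible than an invented contrast.

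The other risk lies in interpreting roundness. A neutrophil beside necrotic material may be round because it has stopped migrating, is engulfing material or is dying. Any of these could contribute substantially, but each would be a real feature of that environment, so this limits the explanation without undermining the measurement.

The supported conclusion is that neutrophils are consistently rounder in necrotic granulomas, and more elongated or irregular in non-necrotic ones, in fresh explants taken at day 14. This probably reflects a difference present in the fish, although 0.7 and 0.5 are ex vivo values. The pattern is compatible with lower motility in necrotic lesions, but time-lapse tracking would be needed to show that, and shape alone establishes neither activation state nor necrosis as the cause.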